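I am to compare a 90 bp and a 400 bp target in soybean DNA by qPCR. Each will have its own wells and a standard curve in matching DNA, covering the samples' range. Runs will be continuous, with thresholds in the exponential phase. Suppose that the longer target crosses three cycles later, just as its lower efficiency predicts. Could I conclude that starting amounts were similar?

I would be raising per-cycle gains to a power, which misleads when they are guessed or don't stay constant. With mixed proviruses, it predicts a short-product takeover, yet four bead-cleaned rounds of ten cycles keep 0.7–10 kb, probably helped by fresh reagents.

My gains, though, will be measured over the very range that I use, in uninterrupted exponential amplification. Those are the conditions in which the textbook equation holds. I'll calculate each gain as 10^(−1/slope) and read copy numbers from each target's own curve. If they agree within replicate error, I'll report similar starting amounts.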